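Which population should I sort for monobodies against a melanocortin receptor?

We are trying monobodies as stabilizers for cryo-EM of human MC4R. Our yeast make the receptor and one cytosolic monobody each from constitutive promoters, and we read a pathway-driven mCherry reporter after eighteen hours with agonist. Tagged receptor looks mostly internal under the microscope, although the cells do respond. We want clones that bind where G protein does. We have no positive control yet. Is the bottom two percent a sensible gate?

**Best answer**

Your receptor is mostly internal, and the monobody is present while it is being made. That leaves plenty of room for a stabilizer to increase surface delivery. Your unsaturated signal changes roughly as the gain in surface receptor times the share of signaling that survives competition. Active-state nanobodies can boost agonist responses twofold to beyond tenfold, apparently this way, while leaving basal activity alone. Other pairings shut signaling down. Your gate would catch only that second kind.

Since you lack a benchmark, collect both tails with agonist into separate tubes, using an irrelevant monobody as the reference. Regrow the bright pool and sort it without agonist for normal baseline. Retransform clones from both pools and run dose responses. For bright ones, start by asking for double the background-subtracted maximum with no basal rise.

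Check an unrelated receptor and an agonist-affinity shift before making grids. A confirmed binder can then guide later gates. I am extrapolating from sparse nanobody evidence, so also measure whether surface receptor rises with signal.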